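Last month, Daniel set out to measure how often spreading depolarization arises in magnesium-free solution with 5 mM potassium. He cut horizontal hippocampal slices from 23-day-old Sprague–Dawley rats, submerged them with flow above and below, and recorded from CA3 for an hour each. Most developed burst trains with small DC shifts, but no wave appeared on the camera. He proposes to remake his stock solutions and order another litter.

The telling detail is that these are rat slices under fluid. Such slices normally give seizure-like events about three times in four and seldom give spreading depolarization, despite youth or two-sided flow. Another litter will probably behave the same way. Daniel should run mouse slices on the unchanged rig as a positive control, expecting waves in roughly four out of five. If that works, he can stay with mice, move his rats to a true interface chamber, or keep his preparation and make seizure-like events the primary outcome.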